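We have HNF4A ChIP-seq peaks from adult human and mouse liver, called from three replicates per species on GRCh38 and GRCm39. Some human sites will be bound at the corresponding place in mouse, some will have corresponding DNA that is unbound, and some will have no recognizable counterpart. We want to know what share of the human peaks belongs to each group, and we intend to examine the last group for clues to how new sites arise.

Most people would first run liftOver and count the failures as non-alignable. Consider how a failure arises, though. A chain file records the matches that one pipeline anchored, extended and kept after filtering. A peak can be absent because mouse has no recognizable counterpart, or because that pipeline missed it. Both cases return "Deleted", and no threshold can recover an alignment that the file lacks.

An independent pipeline anchors and filters differently, so it misses partly different regions, even if its mapping rate is identical. The non-alignable group should therefore contain only the failures common to both. This gives the procedure.

1. Obtain pairwise chains and an independently built multispecies alignment, such as Ensembl's mammalian EPO. One derived from the same chains would inherit their omissions. Convert coordinates so that assemblies match.
2. Run liftOver with minMatch set to 0.1, placing A of the N peaks.
3. Query all N peaks against EPO, counting the B peaks with at least one base aligned to a mouse base rather than a gap.
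4. Count the C peaks placed by both. Since A + B counts these twice, the non-alignable fraction is 1 − (A + B − C)/N.
5. Call placed peaks conserved if they overlap a mouse peak, and otherwise alignable but unbound. Report the rest as not alignable by either method.

The last group may shrink by something like half. The evidence for that size is thin, so measure it by tabulating peaks placed by both sources, each alone, and neither.

A union also collects both sources' false alignments. Confirm that shared placements agree, inspect flanking gene order for some rescued peaks, and repeat downstream comparisons with a stricter aligned-base requirement. If you have only liftOver, label its failures "not mapped by liftOver" and treat their share as a probable overestimate.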